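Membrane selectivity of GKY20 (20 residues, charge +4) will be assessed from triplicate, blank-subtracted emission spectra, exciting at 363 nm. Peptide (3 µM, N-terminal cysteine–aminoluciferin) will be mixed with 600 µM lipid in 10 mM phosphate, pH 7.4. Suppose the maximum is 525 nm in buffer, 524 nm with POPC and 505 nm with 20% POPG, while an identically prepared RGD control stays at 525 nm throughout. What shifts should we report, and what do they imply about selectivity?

I start with what moves the spectrum. Aminoluciferin emits at shorter wavelengths in less polar surroundings, so a blue shift suggests that the labelled end has moved from water into the membrane interface. There are 200 lipids per peptide, and the POPG vesicles supply 120 µM anionic lipid against 12 µM peptide charge, so there is plenty of surface available.

Could the aromatic label be dragging the peptide in? To explain the result, it would need considerable membrane affinity of its own. I would then expect a shift with POPC too, and with the labelled RGD control, yet neither moves appreciably. The tag may add a little binding energy, which would matter for an exact affinity of unlabelled GKY20, but it is a poor explanation for a 20 nm shift that needs both this peptide and POPG.

I also wonder whether vesicle scattering could distort the peak. The emission is far from the 363 nm excitation, the blanks are subtracted, and RGD stays at 525 nm with the same lipids, so I can set that aside.

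Finally, could GKY20 bind POPC while leaving its label in water? That is possible in principle, since the probe reports only its own surroundings. But the same label responds strongly with POPG, and weak binding to a neutral bilayer is what I would expect for a peptide of charge +4. The low salt favours that electrostatic preference, so its size belongs to this buffer.

I would report blue shifts relative to buffer of 1 nm with POPC, effectively no change, and 20 nm with 20% POPG, against 0 nm for RGD. They indicate that GKY20 selectively associates with anionic membranes, with little detectable interaction with zwitterionic POPC under these conditions. That is consistent with a preference for bacterial-like surfaces. The shifts are not a twentyfold affinity ratio, and quantifying the preference would take lipid titrations.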